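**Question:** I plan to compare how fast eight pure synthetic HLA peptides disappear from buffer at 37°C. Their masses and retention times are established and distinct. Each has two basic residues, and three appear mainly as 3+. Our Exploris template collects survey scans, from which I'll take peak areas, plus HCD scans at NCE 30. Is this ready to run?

**Best answer:** A varied panel under one inherited setting does invite suspicion, because members far from their optimum tend to be underrated. That can happen with collision energy. A peptide with more charges than Arg, Lys and His residues can fragment best in the mid-teens, even when judged by its fifth strongest fragment. An assay built on fragments could lose your three 3+ ions early at NCE 30.

But the setting has to act on the signal being measured. Your areas come from intact ions in survey scans, where no HCD energy is applied, and you don't need fragments to establish identity. Run the template as it stands, divide each peptide's area by its own starting value, and compare the decay curves.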